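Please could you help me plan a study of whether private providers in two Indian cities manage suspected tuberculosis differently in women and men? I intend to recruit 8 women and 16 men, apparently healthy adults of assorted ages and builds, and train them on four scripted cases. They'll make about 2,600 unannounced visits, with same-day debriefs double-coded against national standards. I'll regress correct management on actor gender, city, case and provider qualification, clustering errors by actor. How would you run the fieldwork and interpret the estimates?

The comparison depends on women and men presenting the same cases to comparable providers. Randomly assign visits within city and provider qualification, have both genders play every case, rehearse to a common standard, and blind the coders to gender where possible.

With only 24 actors, I did consider whether age or build could masquerade as gender. These would have to differ systematically between your groups and strongly influence management. Wasting or frailty might prompt tuberculosis testing, but your actors are healthy-looking adults of assorted ages and builds, and the scripted history supplies the main clinical cues. Ordinary differences in height and weight are part of presenting as a woman or a man, and clustering by actor allows for individual quirks. I wouldn't change recruitment over this.

Run your planned regression, using a wild cluster bootstrap because there are few actors. Read the gender coefficient, expressed in percentage points with its confidence interval, as the difference in correct management between women and men presenting the same complaint. A narrow interval around zero would indicate similar care.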